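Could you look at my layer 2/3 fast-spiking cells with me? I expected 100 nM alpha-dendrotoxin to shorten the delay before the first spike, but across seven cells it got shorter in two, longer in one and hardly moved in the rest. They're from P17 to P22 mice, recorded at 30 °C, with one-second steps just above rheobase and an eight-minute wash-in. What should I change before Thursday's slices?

I'd first change how you measure the delay. Just above rheobase, latency is very sensitive to a few picoamps or a little drift in resting potential. If you also reset rheobase in the toxin, you may have hidden the effect, because a cell can fire with less current and still fire late at its new threshold.

On Thursday, hold each cell at the same potential, around -70 mV, and run an identical family of steps before and after, in 10 to 20 pA increments near rheobase and coarser ones up to twice that. Repeat the near-threshold steps five times, about ten seconds apart. Compare latency at the same absolute current, along with rheobase and spike threshold.

The next likeliest issue is that some cells had little Kv1-dependent delay to lose. Check whether your two responders had the longest baseline delays, with a slow ramp before the first spike. If so, set an inclusion criterion now, such as a reproducible delay above 100 ms. Favor cells at least 50 µm deep, since much of the relevant Kv1 sits in the axon initial segment, which slicing can damage.

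Incomplete block comes third. Your concentration should be enough, but eight minutes can be marginal for a sticky peptide in a slice. Dendrotoxin aliquots may also weaken even when frozen, so dissolve a new vial if yours are more than about four weeks old, or check them on cells known to respond. Use a freshly thawed aliquot, add 0.1 mg/ml BSA to both control and toxin solutions, and allow 12 to 15 minutes after it reaches the bath. Rheobase still falling at eight minutes would point to slow delivery. Your age range and temperature are reasonable, so keep them, and include a couple of vehicle-only cells to measure drift.

If clearly delayed cells still don't respond, finish with 50 to 100 µM 4-AP. It also blocks Kv3, but losing the delay would make me suspect the toxin stock. Before cutting anything, though, check threshold and rheobase in your existing seven cells, because the effect may already be there.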